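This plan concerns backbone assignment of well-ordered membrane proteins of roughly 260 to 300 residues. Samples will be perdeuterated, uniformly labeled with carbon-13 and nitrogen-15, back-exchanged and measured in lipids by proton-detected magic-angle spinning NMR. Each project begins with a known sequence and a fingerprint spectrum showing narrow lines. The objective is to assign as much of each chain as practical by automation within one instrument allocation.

Every allocation will cover the six standard carbon-matching 3D spectra and one additional pair. The six alone can leave roughly three quarters unassigned, likely because amide overlap makes sequential connections ambiguous. Where pilot acquisitions show adequate signal, the pair will be 4D (H)COCANH and (H)(CO)CACONH. Elsewhere it will be 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which join adjacent residues through nitrogen shifts. We provisionally expect a twofold gain from either and little from further spectra. As that expectation has limited support, calculations on partial data sets will determine when manual verification and extension take over.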